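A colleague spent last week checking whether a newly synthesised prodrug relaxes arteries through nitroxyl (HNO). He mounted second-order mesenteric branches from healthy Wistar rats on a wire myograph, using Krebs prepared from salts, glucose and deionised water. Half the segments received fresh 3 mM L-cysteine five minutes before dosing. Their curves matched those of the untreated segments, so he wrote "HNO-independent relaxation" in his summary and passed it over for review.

That summary could dismiss a real HNO donor. In chelator-free Krebs, cysteine can miss even Angeli's salt in these vessels, despite the high concentration and brief incubation. EDTA restores inhibition, though this is established for only that donor and tissue.

He should label the result inconclusive and repeat it with about 26 µM EDTA throughout, testing Angeli's salt alongside. Once that control is inhibited, unchanged prodrug curves argue against extracellular HNO. Either a shift to the right or a depressed maximum would support HNO involvement, while falling short of proof.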